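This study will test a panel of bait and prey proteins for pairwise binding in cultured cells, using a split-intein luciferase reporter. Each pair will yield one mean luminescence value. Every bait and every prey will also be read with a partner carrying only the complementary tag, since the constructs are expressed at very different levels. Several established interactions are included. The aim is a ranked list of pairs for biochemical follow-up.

Pairs will be ranked by how far they exceed a background line measured on non-interacting pairs. Let S be the pair signal, and let B and P be the bait and prey tag-only signals.

Raw S favors abundant proteins. The ratio S/(B × P) removes that bias only if background is proportional to B × P, and in this assay it can rise much more slowly. Division then promotes scarce non-binders and demotes abundant binders, leaving the ranking little better than before.

1. Before plating, we will reserve wells for about 80 presumed negatives, with additional negatives set aside for validation. These will be recombinations of our baits and preys that are unlikely to bind, spanning the candidates' range of B × P. Unrelated partners will be added where proteins share a pathway.
2. Negatives, candidates, known positives and all tag-only controls will be measured in the same experiment.
3. We will fit log S = α + β·log(B × P), using base-ten logarithms and estimating both coefficients from the calibration negatives alone. Including candidates could absorb real binding into the line.
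4. Every pair will receive the score log S − α − β·log(B × P) and be ranked in descending order. Zero represents expected background, and one represents ten times background.
5. The cutoff will be the negatives' 95th percentile, giving roughly 95% specificity.
6. Negative scores plotted against log(B × P) should form a narrow, level band without curvature. The validation negatives provide the real check on slope, because fitting forces the others level. Candidates outside the calibrated range will be flagged.
7. Because evidence for this correction comes from a narrow range of conditions, we will compare raw, divided and fitted scores by ROC area and sensitivity at high specificity, using known positives and validation negatives. If β is near one, division should do about equally well.

Low scores will not be reported as proof that binding is absent. Priority pairs will be retested in other tag orientations.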